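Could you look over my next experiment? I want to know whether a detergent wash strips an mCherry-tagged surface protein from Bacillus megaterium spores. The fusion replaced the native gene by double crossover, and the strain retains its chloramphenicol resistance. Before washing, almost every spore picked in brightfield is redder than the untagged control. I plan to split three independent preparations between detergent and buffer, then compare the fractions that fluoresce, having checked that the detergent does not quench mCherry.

Go ahead as planned. Dark spores complicate this comparison when a fusion sits on a replicating plasmid, where many can be unlabeled despite marker retention above 99%. Your double crossover put a single copy in the chromosome, an arrangement that usually gives dimmer but consistent labeling above 90%, and you have observed the starting coverage directly.

Score a few hundred brightfield-selected spores per sample at fixed settings. Calculate the positive fraction and compare detergent with buffer within each preparation. A reproducible drop supports removal of the tagged protein.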